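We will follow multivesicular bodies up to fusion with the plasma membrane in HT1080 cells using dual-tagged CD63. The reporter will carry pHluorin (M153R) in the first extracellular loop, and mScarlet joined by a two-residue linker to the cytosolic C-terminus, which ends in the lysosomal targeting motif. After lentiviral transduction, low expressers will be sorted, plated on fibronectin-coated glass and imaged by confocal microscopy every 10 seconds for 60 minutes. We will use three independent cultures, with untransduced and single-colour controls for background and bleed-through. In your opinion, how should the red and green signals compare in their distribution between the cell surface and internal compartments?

The first thing I would weigh is what mScarlet does besides glowing. CD63's GYEVM motif works best at the free C-terminus, so a protein attached through two residues could weaken adaptor binding and leave more reporter at the surface. To change your overall pattern, though, it would have to largely prevent endosomal accumulation. That is unlikely, because CD63 also travels with tetraspanin partners, and C-terminal fluorescent fusions generally still populate late endosomes. Some extra surface signal is plausible, and selecting low expressers limits it.

The fluorophores also respond to their surroundings. pHluorin faces the endosomal lumen and is almost dark at pH 5.5, with M153R stabilising it while preserving that response. mScarlet faces the cytosol on the limiting membrane and stays inside intraluminal vesicles after budding. Acid may dim it in lysosomes, but its tolerance of acid and proteases should keep these compartments clearly red, even if some signal comes from cleaved tag.

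Fibronectin does more than attach the cells, since it encourages migration and retains shed material. You may see fluorescent trails and puncta on the glass, but these will not obscure the internal pattern.

I expect green mainly at the plasma membrane, protrusions and extracellular deposits, with little inside apart from less acidic compartments. Red should be dominated by internal puncta, especially perinuclear ones, with a weaker surface signal overlapping the green. Multivesicular bodies should approach the surface red and gain green abruptly on fusion, although 10-second frames will miss some brief events. A short ammonium chloride pulse should turn those containing intact reporter green.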